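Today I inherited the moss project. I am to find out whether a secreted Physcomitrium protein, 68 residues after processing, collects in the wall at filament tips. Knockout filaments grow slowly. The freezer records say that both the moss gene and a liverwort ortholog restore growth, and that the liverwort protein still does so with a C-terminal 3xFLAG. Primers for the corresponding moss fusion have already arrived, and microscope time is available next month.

First I need several designs in a rescue pilot, because the one these primers make could be completely dead. The liverwort result tells me that the liverwort protein accepts this tag. The moss protein might bury its C-terminus or be processed differently while doing the same job.

I'll add a lone Strep tag and an insertion after the signal peptide, and keep subculturing the tagged liverwort line. From the records I can get p, the fraction of untagged lines that rescued. Rounding up ln(0.05)/ln(1 − p) gives me the lines per design for a 95% chance of a rescuer, assuming unchanged activity.

I'll measure filament extension against wild type, knockout and untagged complement, then blot for secretion and size. Several slow lines secreting full-length protein will mean redesigning. Bright tips won't reassure me, since delivery can survive loss of function.

My fallback is to image the liverwort fusion, explicitly as a stand-in. I also need an antibody to find untagged moss protein in wall fractions, with compartment markers and a rupture control. That will check the compartment, though not the enrichment at tips.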